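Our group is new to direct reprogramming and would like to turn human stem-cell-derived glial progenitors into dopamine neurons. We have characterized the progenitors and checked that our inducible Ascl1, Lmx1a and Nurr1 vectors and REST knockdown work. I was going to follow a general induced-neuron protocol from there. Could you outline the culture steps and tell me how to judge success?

Pick the medium for your starting cell. General protocols often use NDiff227 plus CHIR99021, SMAD inhibitors and valproate, as for fibroblasts. Glial progenitors give on the order of ten times more tyrosine hydroxylase (TH)-positive neurons in B27/Neurobasal with none of those additives.

One day after transduction, induce with 2 µg/mL doxycycline in glial medium, and continue induction throughout. Make the move to B27/Neurobasal on day 3, adding 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Resist including even an early pulse of CHIR99021.

Judge success at two weeks by the number of TH cells in each well and their share of TAU-positive neurons. A poor medium can look fine on TAU alone. Follow up with DDC staining and, at about three weeks, potassium-evoked dopamine release. Some glia will remain and divide.

The recipe has had little independent testing, so run the general protocol beside it on separate batches at first. If you later convert adult fibroblasts, use N2 in 1:1 DMEM/F12:Neurobasal and restore CHIR99021 and the SMAD inhibitors.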